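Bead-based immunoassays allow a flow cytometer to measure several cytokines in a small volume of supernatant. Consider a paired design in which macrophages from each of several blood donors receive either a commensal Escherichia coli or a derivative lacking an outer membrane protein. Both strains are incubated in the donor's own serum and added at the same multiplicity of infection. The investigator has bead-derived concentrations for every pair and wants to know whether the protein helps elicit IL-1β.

Pairing controls for the donor, but it leaves the number of ingested bacteria free to differ between strains. A deletion can increase phagocytosis, particularly after serum opsonization, and the larger internal dose can compensate for a weaker stimulus. Because this bias can recur in every pair, neither more donors nor a better cytometer will remove it. Extend the design as follows.

1. For each donor, run both strains opsonized and unopsonized together. Plate the inocula, and compare growth in the infection medium.
2. Centrifuge briefly to synchronize contact, and allow about 30 minutes for ingestion. Apply antibiotic for about an hour, having confirmed that it kills both strains outside cells.
3. Wash, lyse gently, and count colony-forming units (CFU). Calculate percent uptake as 100 × intracellular CFU / inoculum CFU.
4. Maintain parallel wells in antibiotic. At each later time, take supernatant for the bead assay and plate lysate from the same well. Calculate percent survival as 100 × later CFU / initial intracellular CFU.
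5. Stain bacteria in one color before permeabilizing the macrophages and another afterward. Those bearing only the second color are internal, including rapidly killed organisms that plating misses.
6. Test both strains with and without cytochalasin D under each opsonization condition, verifying the uptake block by plating or staining.

The last step matters because counts alone cannot establish cause. Extracellular bacteria can elicit IL-1β, and opsonization can suppress release even while increasing ingestion. Equal release with more internal mutant suggests a hidden contribution if the block lowers release, or if a deficit emerges when inocula are titrated to matched intracellular loads. If a verified block changes nothing, do not invoke uptake.

When uptake, survival and release all agree, report no detectable contribution at comparable load, recognizing that redundant stimuli could conceal one. The bead data alone describe only release at equal input after opsonization.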